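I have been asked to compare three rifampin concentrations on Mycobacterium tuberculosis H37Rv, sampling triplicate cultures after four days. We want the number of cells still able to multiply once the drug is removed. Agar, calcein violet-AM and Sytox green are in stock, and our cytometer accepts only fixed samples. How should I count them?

My instinct is to plate. Am I avoiding a quick measurement just because processing might spoil it? Labels often outlast such treatment. Biotin-tagged tissue still yields its proteins after a supposedly obstructive colour stain, probably because hot detergent frees the tag. Similarly, both my dyes survive formaldehyde, leaving healthy cultures about 90–95% calcein-only.

But dismissing a surviving signal costs something only if it answers the question, and mine concerns multiplication. Most rifampin-treated cells can stay calcein-positive while colonies fall by several logs. Even perfect preservation would not give me the number requested.

I'll wash out the drug, plate serial dilutions alongside untreated controls, and count colonies as usual.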